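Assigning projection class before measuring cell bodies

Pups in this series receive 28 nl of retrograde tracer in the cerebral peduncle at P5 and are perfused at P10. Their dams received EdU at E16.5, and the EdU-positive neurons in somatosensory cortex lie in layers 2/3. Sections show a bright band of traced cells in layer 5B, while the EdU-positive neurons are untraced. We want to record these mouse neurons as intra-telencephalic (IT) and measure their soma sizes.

Calling untraced neurons IT goes wrong when a sample includes early-born deep-layer cells. Small peduncle injections mainly label the E13.5 cohort and miss non-callosal E12.5 neurons, so such samples need positive IT labeling from the corpus callosum. This cohort was born at E16.5 and sits in layers 2/3, where excitatory neurons are IT. The usual assignment is sound.

1. Confirm the injection site and the layer 5B band on the injected side. Together they show that the tracer reached the peduncle and traveled back to the area being scored.
2. Outline somatosensory cortex and draw layer boundaries from a nuclear counterstain. Doing this with the EdU channel hidden keeps the labeled cells from influencing the borders.
3. Select strongly EdU-positive nuclei, using one threshold throughout the series. Weak labeling can reflect further divisions after the pulse.
4. Confirm excitatory neuronal identity with NeuN and SATB2. A late pulse can also mark glia and interneurons, which do not belong in the measurement.
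5. Check each selected cell in the tracer channel through its full depth. Apical dendrites from layer 5B pass through the upper layers and can overlap an unlabeled soma in a flattened image.
6. Record the untraced excitatory neurons as IT. Their birth date and position support that call, so no further surgery is required.
7. Outline each soma in the NeuN channel at its widest optical section and record the area. Omit cells cut by the tissue surface, because they will appear too small.
8. Average the areas within each pup and keep the litter identity, since cells from one animal are not independent replicates. Report the results as describing E16.5-born layer 2/3 IT neurons.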